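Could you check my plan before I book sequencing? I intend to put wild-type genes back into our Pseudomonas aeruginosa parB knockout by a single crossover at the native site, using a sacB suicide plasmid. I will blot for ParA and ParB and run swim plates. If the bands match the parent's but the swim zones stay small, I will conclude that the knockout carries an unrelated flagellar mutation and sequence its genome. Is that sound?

That conclusion would come a step too early. Such an integrant can show normal-looking ParA and ParB levels while swimming, swarming and even chromosome segregation remain defective. The evidence is one unquantified observation, with no established cause, so your construct may behave differently. Restoring the locus does correct these defects, though, so you could be hunting for a mutation that does not exist.

1. Include an empty-vector control. If the added copy restores swimming against it, accept that complementation.
2. If rescue is incomplete, plate the integrant on sucrose to select the second crossover.
3. Identify clones with a single wild-type locus and no vector by PCR and sequencing.
4. Compare parent, knockout, integrant and revertant in the same medium and growth phase. Alongside the blot, score growth, swimming, swarming, ParB foci and anucleate cells separately.

If the revertant swims normally, conclude that the trouble lay at the par locus. Book genome sequencing only if the verified revertant still swims badly.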